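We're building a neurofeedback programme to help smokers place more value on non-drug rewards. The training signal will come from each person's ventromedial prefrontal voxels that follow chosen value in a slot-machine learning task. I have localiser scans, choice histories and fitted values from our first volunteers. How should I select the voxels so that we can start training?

Rerun the localiser before selecting anything. Voxels following chosen value may actually follow confidence, so you could end up training certainty.

Between each choice and payout, ask how probable it is that the better machine was picked (50–100%). Standardise this answer and chosen value to z-scores within each person's runs. Enter them together as cue modulators in a single GLM, switching orthogonalisation off, and compare their coefficients. Select voxels where value still contributes, and confirm this in a held-out run. If none qualify, this localiser cannot justify a value-specific target.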